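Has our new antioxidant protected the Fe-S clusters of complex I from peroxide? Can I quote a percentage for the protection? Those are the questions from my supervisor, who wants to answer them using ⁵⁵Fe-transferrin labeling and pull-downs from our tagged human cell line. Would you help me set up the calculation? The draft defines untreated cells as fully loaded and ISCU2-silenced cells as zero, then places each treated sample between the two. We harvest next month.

Change the zero first. ISCU2 silencing overloads mitochondria with iron, potentially pushing that reference above the untreated sample and inverting your scale.

Instead, silence the subunits ligating all the clusters, keeping the tag on a non-ligating subunit. Require matching lysate ⁵⁵Fe per milligram, and verify that resin counts per milligram of input approach those of an unrelated mitochondrial bait. Blot for recovery, then calculate retention as (treated − zero)/(untreated − zero).

Reports of this interference conflict, so try ISCU2 knockdown on your own lysates and control resin.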